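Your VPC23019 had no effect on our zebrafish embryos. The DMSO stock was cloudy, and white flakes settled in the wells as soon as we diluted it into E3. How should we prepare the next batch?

The compound came out of solution, so the embryos probably saw very little and the negative result doesn't tell you much. VPC23019 is lipid-like and dissolves poorly in plain DMSO or E3. I'd start again from powder, using acidified DMSO and BSA as a carrier.

- Dissolve it at 20 mM, about 7.4 mg/mL, in 95 parts DMSO to 5 parts 1 M HCl, checking your lot's datasheet for its solubility limit. Warm briefly to 37°C and bath sonicate. If it stays cloudy, add more solvent before going on and adjust your calculations.
- Immediately dilute it 1:20 into 3% fatty acid-free BSA in water, adding it slowly while mixing. This gives a 1 mM stock, which you can keep in single-use aliquots at -20°C.
- On the day, dilute into E3 at 28.5°C, buffered with 5 to 10 mM HEPES at pH 7.2. Try 50 µM, a working bath dose for embryos, alongside 10 and 30 µM, and match the acidified DMSO and BSA across all wells, including the vehicle control.
- Before adding dechorionated embryos, leave the top dose for an hour and inspect it under the dissecting scope. Check again at the end of the exposure.

If flakes return, lower the dose while keeping the final BSA at about 0.15%. Avoid a large excess, since BSA also reduces the free drug. If the powder won't clear even in extra acidified DMSO, ask for a replacement, quoting the lot number.

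A clear solution that still does nothing could mean poor uptake or that your readout doesn't need S1P signaling at that stage. As a positive control, treat from 48 to 72 hpf and look for brain bleeding. If that fails, you can bypass uptake by injecting the BSA stock, and check the batch in an S1P response assay in mammalian cells. Bear in mind that although VPC23019 targets S1PR1 and S1PR3 in mammals, at 50 µM it appears to block zebrafish S1pr1, S1pr2, S1pr3a and S1pr5a, so confirm genetically before assigning an effect to one receptor.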